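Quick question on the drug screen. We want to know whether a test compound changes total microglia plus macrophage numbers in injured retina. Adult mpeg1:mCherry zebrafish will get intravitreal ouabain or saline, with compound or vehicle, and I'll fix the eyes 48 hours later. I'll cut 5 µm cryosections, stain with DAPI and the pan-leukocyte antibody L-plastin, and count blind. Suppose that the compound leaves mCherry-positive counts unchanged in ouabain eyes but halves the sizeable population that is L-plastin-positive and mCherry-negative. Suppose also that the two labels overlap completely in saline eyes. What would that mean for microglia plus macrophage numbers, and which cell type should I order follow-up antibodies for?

The tempting reading is that our mCherry count covers every microglial cell and macrophage, so the compound must be removing something else, presumably neutrophils. That depends on the reporter marking the lineage as faithfully after ouabain as it does at rest. Our saline eyes only establish this for resident microglia. They contain essentially no recruited cells, and those are the ones we need to identify.

Could a macrophage be mCherry-negative at 48 hours? Quite easily, because newly arrived monocytes may express the transgene weakly, mCherry needs time to accumulate and mature, and mpeg1 expression can fall with activation. Existing protein should keep resident cells visible for a while, though division would dilute it. L-plastin would label all of these cells regardless.

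Neutrophils would give us the same staining, and they do enter injured tissue. However, they usually peak early in sterile injury, and by two days we would expect a retina full of dead neurons to be dominated by mononuclear phagocytes. A sizeable lymphocyte response that soon is less likely still. Timing therefore favours unlabelled macrophages, although it cannot identify them.

We should also ask whether the negative cells are an artefact. Fixation losses or a generally patchy transgene should have spoiled the overlap in saline eyes too. A 5 µm section could miss clumped mCherry in an enlarged phagocyte, but that would again be a macrophage we had failed to count. Blinding protects the treatment comparison without fixing that misclassification.

We shouldn't report microglia plus macrophage numbers as unchanged. I think they have probably fallen, by up to half the mCherry-negative population, though that identity is unproven. Let's order antibodies for macrophages, using a zebrafish-validated marker independent of mpeg1, such as Mfap4. Our one precaution should be an Mpx co-stain, so that we exclude neutrophils before claiming a reduction.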